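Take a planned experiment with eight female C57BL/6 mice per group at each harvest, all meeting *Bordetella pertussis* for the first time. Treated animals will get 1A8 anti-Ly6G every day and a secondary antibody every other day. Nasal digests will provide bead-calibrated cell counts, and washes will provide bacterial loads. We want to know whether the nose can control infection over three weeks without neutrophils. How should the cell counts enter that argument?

Begin with what the count contains. Let P and N be the mean control numbers of Siglec-F+ and Siglec-F− neutrophils, and let p and n be the fractions lost with treatment. The fractional fall in the total is

D = (pP + nN) / (P + N).

One value of D fits many pairs of p and n. When P dominates, D can be large although n is small. That matters here, since nasal Siglec-F+ cells stay reduced while Siglec-F− cells fall less consistently. We must therefore measure p and n separately.

Each needs a denominator, so harvest infected controls given isotype plus the same secondary alongside treated mice on days 7, 14 and 21. Set each subset's required depletion beforehand.

Blood cells would inflate the counts, so inject 1.5 µg PE-conjugated anti-CD45 in 200 µl PBS intravenously 10 minutes before euthanasia. Stain surface markers, keeping Siglec-F out of the dump channel. Injected 1A8 masks surface Ly6G, so fix, permeabilise and stain it intracellularly. Gate PE-negative CD11b+ Ly6G+ cells and split them by Siglec-F.

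Record percentages and absolute counts. For each subset and harvest, calculate 100 × (1 − mean treated count / mean control count), with a confidence interval.

Is this sure to work? No. The staining is usable but has not been shown to beat alternatives, and counting removes no additional cells. Nor does it reveal the cause, which might be impaired Siglec-F+ recruitment or marrow refilling only the Siglec-F− pool. Labs also obtain different results, so check the pattern with your own intervals.

If both always exceed their thresholds, accept both subsets as depleted. An interval straddling its threshold is inconclusive. If one subset falls short, neither rule it out nor credit the other alone. If both do, troubleshoot before interpreting bacterial loads.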